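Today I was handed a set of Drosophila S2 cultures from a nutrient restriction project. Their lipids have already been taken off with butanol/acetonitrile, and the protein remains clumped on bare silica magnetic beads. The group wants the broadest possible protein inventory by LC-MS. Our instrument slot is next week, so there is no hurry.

Spare time tempts me toward ordinary trypsin overnight at room temperature, but on these aggregates that could sacrifice a fifth to a quarter of the identifications. I will use heat-stable rapid trypsin in its buffer, 1:10 enzyme:protein, shaking for 40 minutes at 60 °C. The advantage may differ in fly cells, so I will check both on four equal aliquots each and count proteins. Missed cleavages could steer me toward the shallower overnight digest, since protein that never leaves the beads never enters that score.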